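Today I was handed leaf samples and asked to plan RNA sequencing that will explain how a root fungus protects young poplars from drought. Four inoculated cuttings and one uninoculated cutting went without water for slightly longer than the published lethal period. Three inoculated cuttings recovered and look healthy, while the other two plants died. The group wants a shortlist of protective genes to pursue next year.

Before looking for a mechanism, I need evidence that there is protection to explain. With two deaths among five plants, chance alone would put the control among the dead 40% of the time. That is the one-sided Fisher p-value, and it leaves the question open. I could end up sequencing ordinary drought recovery.

Can the published period stand in for controls? That depends on how many comparable plants lie behind it. With n deaths and no survivors, the 95% upper bound on survival is 1 − 0.05^(1/n), which is 95% for one plant and reaches 10% only at about thirty. I will look up n. Our slightly longer drought verifies nothing by itself.

My proposal is to keep the samples frozen and first repeat the drought with randomized, concurrent groups, allowing for half the uninoculated plants to live. That fraction is only a planning guess, which an untreated run here could refine. Detecting a rise to 90% needs about 26 cuttings per group. I will specify stem damage measurements for both groups beforehand, since green leaves can hide injury. Sequencing can follow if a benefit appears.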